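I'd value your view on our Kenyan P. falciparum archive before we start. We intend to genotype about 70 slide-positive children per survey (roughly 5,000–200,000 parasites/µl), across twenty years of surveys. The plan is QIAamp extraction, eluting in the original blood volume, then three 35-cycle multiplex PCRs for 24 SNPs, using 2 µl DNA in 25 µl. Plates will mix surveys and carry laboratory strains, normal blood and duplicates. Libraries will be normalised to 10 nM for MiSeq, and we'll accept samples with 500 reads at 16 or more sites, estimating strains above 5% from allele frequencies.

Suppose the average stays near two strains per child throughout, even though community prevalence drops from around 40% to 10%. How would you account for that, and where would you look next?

Let's first check whether low template could hide strains. At 5,000 parasites/µl, our 2 µl holds about 10,000 genomes, so a 5% strain contributes 500. Even losing 90% leaves 50 copies, making density-dependent dropout unlikely to matter. Could we be at the assay's ceiling? Twenty-four SNPs resolve complex mixtures poorly, but we would readily see a shift from two strains towards one.

Now we look at the denominators. Prevalence counts everyone, while strain number counts only infected children. With random, independent infections, falling from 40% to 10% prevalence would move the mean only from roughly 1.3 to 1.05. A mean of two already suggests concentrated exposure or several strains arriving per bite, and either can persist as prevalence falls.

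We would therefore read the plateau as real for strains above 5% in these fairly high-density infections. Most likely, transmission has contracted into pockets where children remain well exposed, with cotransmission helping to maintain mixtures. Next we'd map cases against village prevalence and bednet coverage, and compare the single-strain fraction across surveys at matched ages and seasons. Whole-genome sequencing of some mixed infections would then help separate related, cotransmitted strains from independently acquired ones.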